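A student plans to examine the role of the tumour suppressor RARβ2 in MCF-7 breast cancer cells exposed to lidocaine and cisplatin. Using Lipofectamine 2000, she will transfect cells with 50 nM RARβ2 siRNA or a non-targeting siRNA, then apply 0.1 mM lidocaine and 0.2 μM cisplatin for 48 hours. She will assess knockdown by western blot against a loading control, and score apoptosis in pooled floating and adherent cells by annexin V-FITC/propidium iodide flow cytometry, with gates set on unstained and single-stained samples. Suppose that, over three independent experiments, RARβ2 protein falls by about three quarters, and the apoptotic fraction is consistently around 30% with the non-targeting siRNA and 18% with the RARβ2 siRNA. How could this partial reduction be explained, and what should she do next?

Let's put the two changes side by side. Protein falls by 75%, while apoptosis falls by 12 points, or 40%. Some of that death is background, perhaps roughly 5 to 10% after transfection and harvesting. If we take 8%, drug-induced apoptosis goes from 22 to 10 points, so knockdown removes a little over half.

Next we allow for the remaining quarter of the protein. If the response were proportional to RARβ2, removing all of it would take away about 16 points and leave 14%, only around six above background. Residual protein could be spread across all cells or concentrated in an untransfected minority, and cisplatin damage can also trigger death without RARβ2. We therefore have no reason to expect complete protection.

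Could the siRNAs differ in toxicity regardless of the drugs? At 50 nM, sequence-specific effects are possible, and there is no drug-free arm. To explain the whole gap, though, the control would need to kill about 12 points more cells by itself, which exceeds our entire estimated background. With lipid and RNA doses matched, a few points is more plausible. An off-target effect on drug sensitivity is also possible with a single sequence, and is easily checked.

Could knockdown fade too soon? It usually lasts roughly three to five days, which covers a 48-hour treatment begun a day after transfection.

Our likeliest reading is that RARβ2 contributes to apoptosis under this treatment, with residual protein, background death and other pathways explaining the remainder. Next she should run both siRNAs with vehicle, lidocaine, cisplatin and the combination, blotting at harvest and comparing each increase over its own vehicle baseline. That will show whether RARβ2 specifically mediates any sensitisation by lidocaine. A second siRNA or an siRNA-resistant rescue would confirm specificity, and a knockout would show how much death is independent of RARβ2.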